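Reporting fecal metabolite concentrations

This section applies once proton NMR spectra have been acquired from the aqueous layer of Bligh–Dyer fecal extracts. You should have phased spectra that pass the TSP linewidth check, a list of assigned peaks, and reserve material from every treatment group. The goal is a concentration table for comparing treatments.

1. Remove any broad 1–5 ppm background before integrating, preferably by 3 kDa ultrafiltration of every sample, because it inflates even sharp peaks unevenly.
2. If that is impractical, filter matched aliquots from each group to provide reference baselines.
3. In unfiltered spectra, subtract each point's local minimum within ±175 Hz to remove humps. Subtract the signal-free first sixteenth's mean to restore zero.
4. Tune one shared width against the references, since narrow searches erode peaks and wide ones leave background.
5. Integrate away from water, which correction widens. Verify essential values by standard addition, because evidence for accuracy is thin.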